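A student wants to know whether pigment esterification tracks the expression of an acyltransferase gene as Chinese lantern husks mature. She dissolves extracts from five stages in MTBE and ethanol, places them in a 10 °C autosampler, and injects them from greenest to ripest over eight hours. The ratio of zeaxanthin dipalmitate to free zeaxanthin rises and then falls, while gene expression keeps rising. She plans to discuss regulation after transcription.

**What must she exclude before interpreting the mismatch?**

The ripest extracts spent longest in the cold. Despite MTBE, diester signal can halve within several hours, probably by crystallization, while free zeaxanthin holds steady.

**How should she remeasure the ratios?**

She should hold fresh extracts at 20 °C, rely on 0.1–0.2% butylated hydroxytoluene during extraction to limit oxidation, and confirm steady areas with hourly injections.

**How can she check the suspected cause?**

She can warm, mix, and reinject an original ripe sample. A recovered diester peak points to precipitation in the vial.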